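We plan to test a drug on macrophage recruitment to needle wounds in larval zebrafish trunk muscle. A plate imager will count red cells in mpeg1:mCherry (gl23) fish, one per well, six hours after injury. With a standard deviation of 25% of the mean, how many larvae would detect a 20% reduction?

That calculation assumes that everything bearing one label is one cell type. In a new tissue, labels can acquire extra owners, whose changes pass for the target's. The bone dye calcein also stains dead skin caps on fish jaws, and shedding them mimics mineral loss.

Your extra owners may be neutrophils. A drug acting only on them could look like a macrophage inhibitor, however many fish you used.

At six-hour tail wounds, gl23 marks some neutrophils, roughly 14% of labelled cells when combined with mpx:GFP (i114). Muscle may differ, so pilot that pair with two-channel stacks. Assign uniformly double-coloured cells to the neutrophils. About 26 larvae per group gives 80% power at the 5% level on your assumptions, but recalculate from the mean and spread of the red-only counts.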